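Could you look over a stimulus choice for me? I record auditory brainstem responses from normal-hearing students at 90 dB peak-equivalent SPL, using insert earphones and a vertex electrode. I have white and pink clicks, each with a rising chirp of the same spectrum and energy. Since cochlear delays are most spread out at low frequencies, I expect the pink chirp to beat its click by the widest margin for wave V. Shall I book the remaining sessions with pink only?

Keep white, which will probably show the larger benefit, even for wave V. Loud chirps shrink basal contributions as well as realigning them, probably because low frequencies also excite the base and arrive out of step with its on-frequency drive. Pink enlarges that loss without raising the percentage apical gain. The evidence is limited, so pilot both pairs. Record all four stimuli in quiet and in matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, subtract successive responses, and align each band. Compute 100 × (chirp − click)/click, looking for negative basal values.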